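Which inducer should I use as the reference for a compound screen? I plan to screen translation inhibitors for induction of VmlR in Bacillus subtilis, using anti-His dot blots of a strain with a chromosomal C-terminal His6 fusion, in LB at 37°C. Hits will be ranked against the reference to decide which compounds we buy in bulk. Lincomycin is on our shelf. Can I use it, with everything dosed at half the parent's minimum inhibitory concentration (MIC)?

The usual first move is to borrow the parent's doses, as you propose, but that would put your reference at about twice the reporter's MIC. This tag lowers lincomycin resistance about fourfold. Nor will one correction factor rescue the ranking, because retapamulin resistance drops about eightfold while resistance to its relative tiamulin stays put.

For every candidate, measure MICs of the parent, reporter and knockout together in replicated twofold steps. Record parent ÷ reporter as the penalty and reporter ÷ knockout as the protection remaining. Wherever the reporter is intermediate, measure vmlR transcript induction in it and the parent at several subinhibitory concentrations. Being much tougher than the knockout doesn't certify normal regulation.

If those responses differ, or hardly any protection remains, try a new tag design and repeat the checks before ranking anything. If they agree and protection is clear, try the present reporter, finding each compound's window from growth and 30-minute blots. In that case, use lincomycin as your reference at roughly 1–5% of the reporter's own MIC, where induction peaks and growth is nearly normal.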